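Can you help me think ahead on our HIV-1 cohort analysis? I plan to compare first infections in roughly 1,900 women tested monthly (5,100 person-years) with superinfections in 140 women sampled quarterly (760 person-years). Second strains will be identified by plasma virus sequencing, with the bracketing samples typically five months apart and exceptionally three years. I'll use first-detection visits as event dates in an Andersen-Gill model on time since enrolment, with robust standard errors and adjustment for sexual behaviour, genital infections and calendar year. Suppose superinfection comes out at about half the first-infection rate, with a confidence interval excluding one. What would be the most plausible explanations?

Let's start with the clock. A five-month window dates superinfections about 2.5 months late, against two weeks for first infections. If we have roughly 20 events, that adds about four person-years to 760. A rare three-year window adds little more, whereas halving the rate requires hundreds. Shifted risk sets could matter if incidence changed steeply within months, but a twofold effect is unlikely.

Next we follow the plasma. Storage and extraction lose templates, primers favour some variants, and sequencing can overlook rare, transient or closely related strains. First infections face no comparable filter. We would need to miss half of all superinfections to explain the whole gap. Some loss is likely, but that much is harder to reach with deep sequencing of several regions.

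Could exposure differ? Infected women may reduce their risk, but we adjust for behaviour, and they were already selected for high exposure or susceptibility, which pushes the other way.

Our leading explanation is therefore partial protection from established infection, plausibly immune responses or competition for target cells, with missed superinfections exaggerating it somewhat. Late dating is not a credible main cause. We can confirm that by refitting with midpoints, and gauge detection with known strain mixtures.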